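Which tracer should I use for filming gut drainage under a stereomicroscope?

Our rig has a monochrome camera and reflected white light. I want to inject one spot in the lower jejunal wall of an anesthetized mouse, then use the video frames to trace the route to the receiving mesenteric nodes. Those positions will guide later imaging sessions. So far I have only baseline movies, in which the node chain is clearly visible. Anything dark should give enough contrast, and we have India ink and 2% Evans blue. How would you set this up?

Get black Chinese calligraphy ink, preferably AMI, which is known to work. It remains near the needle site yet reaches the draining node in seconds.

Your camera would detect either of your current tracers, but it cannot correct where they go. India ink, like graphite suspension, sits in the wall without visibly draining, so you could film a perfect injection and see no route. Evans blue at 2%, like Chicago blue, drains within minutes but spreads along the bowel, vessels and nodes, exaggerating the territory.

1. Try the ink as supplied in the ileum first, since no best dilution is established. You want a compact spot, with a darkened vessel and node inside a minute.
2. For the jejunal run, frame the whole node chain and start the video before injecting.
3. Slide a 29G needle in horizontally, bevel upward, and deliver 10 µl. A little pocket under the serosa shows that you missed the lumen.
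4. Track the filling lymphatic and save a still at one minute.
5. If the pockets look right but nothing moves, try another ink before questioning your hands or the anatomy.

Counting the four small-intestinal nodes from the proximal end, expect your site to reach the third and fourth. Your ileal pilot should mark the fourth.

To verify the positions, give separate mice fluorescent antigen at that site and run flow cytometry 24 hours later. Labeled dendritic cells should appear only in the nodes you mapped. Process each node alone, because pooling can cut the signal to about a quarter.

This advice rests on qualitative observations with one brand of each ink, and the reason they differ is untested. Another India ink or less blue dye might work, so judge any substitute with the same pilot.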